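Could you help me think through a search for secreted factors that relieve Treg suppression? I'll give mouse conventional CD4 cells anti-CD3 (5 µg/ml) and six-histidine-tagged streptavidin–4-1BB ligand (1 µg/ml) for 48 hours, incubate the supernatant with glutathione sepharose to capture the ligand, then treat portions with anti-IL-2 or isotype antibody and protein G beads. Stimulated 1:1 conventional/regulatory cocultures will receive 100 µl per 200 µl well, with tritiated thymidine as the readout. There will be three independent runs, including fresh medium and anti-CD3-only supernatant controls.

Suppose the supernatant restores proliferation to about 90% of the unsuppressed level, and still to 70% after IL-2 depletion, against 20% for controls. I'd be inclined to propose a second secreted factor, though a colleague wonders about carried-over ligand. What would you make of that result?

Glutathione sepharose captures GST fusions, and your ligand has a six-histidine tag, so that step will leave essentially all of it in the supernatant. After twofold dilution, the cocultures could receive up to 0.5 µg/ml. Some will have been consumed or degraded over 48 hours, but it would take a very large loss to make it inactive.

That matters because 4-1BB costimulation can itself help conventional T cells proliferate despite Tregs. The ligand would also survive IL-2 depletion and induce fresh IL-2 in the coculture. Neither control contains it, so carryover plus transferred IL-2 could explain the whole pattern of 90%, 70% and 20%. Your colleague is right, and this result wouldn't establish a second factor.

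Capture the ligand with nickel or cobalt resin, or immobilised anti-streptavidin, and confirm its removal by immunoassay. Also incubate ligand and anti-CD3 in medium without cells, and process that identically. If this control falls to about 20% while the ligand-free, IL-2-depleted supernatant still restores proliferation, you have grounds to pursue another secreted factor.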